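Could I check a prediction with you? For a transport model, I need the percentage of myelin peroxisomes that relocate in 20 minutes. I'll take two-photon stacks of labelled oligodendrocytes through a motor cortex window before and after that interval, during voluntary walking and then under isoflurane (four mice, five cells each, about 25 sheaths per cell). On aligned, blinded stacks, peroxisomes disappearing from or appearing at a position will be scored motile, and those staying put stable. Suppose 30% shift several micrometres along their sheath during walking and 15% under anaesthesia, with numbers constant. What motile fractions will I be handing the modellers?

Two stacks tell you which positions are occupied, without identifying individual peroxisomes. One that stays put gives one stable score, while one that shifts several micrometres gives two motile scores, a disappearance and an appearance.

So take 100 peroxisomes during walking. The 30 movers give 60 motile scores against 70 stable ones, making 60/130. Under isoflurane, 15 movers give 30 against 85, making 30/115. You'd be handing over about 46% and 26%, when the true values are 30% and 15%.

Could that double counting create the difference between conditions? No, equal movement would be inflated equally, and here the ratio actually shrinks from 2 to about 1.8. But your modellers need absolute percentages, and those would be too high by 16 and 11 points.

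Since numbers are constant, I'd divide disappearances alone by the count in the first stack, or average appearances and disappearances before dividing by that count. Either recovers 30% and 15%, which you should describe as net relocation over 20 minutes.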